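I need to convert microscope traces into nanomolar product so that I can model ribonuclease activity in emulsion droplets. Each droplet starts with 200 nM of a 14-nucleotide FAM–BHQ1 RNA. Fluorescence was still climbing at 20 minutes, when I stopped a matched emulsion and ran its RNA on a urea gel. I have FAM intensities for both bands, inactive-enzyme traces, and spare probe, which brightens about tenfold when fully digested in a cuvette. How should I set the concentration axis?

Your scale depends on the bands' brightness per mole. BHQ1 can lose most of its quenching during denaturing electrophoresis, leaving intact probe over half as bright as product, so using the cuvette's tenfold factor could greatly understate every concentration.

The loss may differ between probes. Run equimolar intact and fully digested standards under your gel conditions, and divide the product signal by the intact signal to get f. From your sample's background-subtracted product (P) and intact (S) bands, calculate 200 nM × P/(P + f × S). Subtract the inactive-enzyme trace, then scale your traces to average that concentration at 20 minutes.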